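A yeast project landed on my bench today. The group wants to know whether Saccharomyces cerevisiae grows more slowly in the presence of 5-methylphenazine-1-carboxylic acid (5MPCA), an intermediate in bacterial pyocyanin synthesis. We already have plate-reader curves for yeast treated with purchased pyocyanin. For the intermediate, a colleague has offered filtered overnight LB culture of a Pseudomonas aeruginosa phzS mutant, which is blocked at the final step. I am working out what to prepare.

Blocking the last enzyme does not guarantee that its substrate collects in the medium. The offered filtrate may hold hardly any 5MPCA, making healthy yeast growth meaningless. Labs disagree on this, so I will check any filtrate by positive-mode LC-MS for m/z 239.0815, within 10 ppm.

My source will be E. coli K-12 constitutively expressing phzA-G, phzM and a phzS allele frameshifted at nucleotide 998, on a low- to medium-copy plasmid. I will retain that allele because a construct lacking phzS is untested. The culture should shake overnight in LB at 30 °C, under selection to preserve yield, provided the yeast tolerates the antibiotic. After spinning and filtering, I will add 5 mM dithiothreitol at the last moment.

Reduction boosts antibacterial activity, but neither that benefit nor the dose is established for fungi. I will therefore titrate both filtrate and reductant in aerated cultures, and test the reductant alone. Empty-vector, phzA-G-only and intact-pathway filtrates will get identical treatment. Any specific inhibition belongs to the mixture of 5MPCA and its red derivatives.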